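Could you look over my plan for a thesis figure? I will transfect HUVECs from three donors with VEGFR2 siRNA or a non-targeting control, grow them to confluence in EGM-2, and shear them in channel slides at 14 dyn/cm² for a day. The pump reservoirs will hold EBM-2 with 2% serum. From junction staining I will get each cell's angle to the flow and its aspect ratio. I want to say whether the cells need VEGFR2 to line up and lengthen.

The shapes you measure will reflect both the knockdown and the basal medium in the reservoirs. HUVECs with VEGFR2 silenced still align and elongate in EBM-2, whereas in M199 both responses are suppressed, even with equal serum and no growth supplements. Nobody knows why. As written, your plan would make the receptor look dispensable, so add M199.

1. Seed each donor's control and silenced cells on fibronectin at 100,000 cells/cm², and grow them for 48 hours in EGM-2.
2. Four hours before flow, move half of each group to M199 and half to EBM-2, both with 2% fetal bovine serum and 1% penicillin/streptomycin.
3. Shear all slides at your 14 dyn/cm² for 24 hours.
4. Verify silencing and intact monolayers in each medium.
5. Fit ellipses to VE-cadherin outlines, taking over 500 cells from at least five fields per channel, and test whether the knockdown effect differs between media.

Put both media in the figure. Describe a difference between them as medium dependence, and do your follow-up VEGFR2 work in M199.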